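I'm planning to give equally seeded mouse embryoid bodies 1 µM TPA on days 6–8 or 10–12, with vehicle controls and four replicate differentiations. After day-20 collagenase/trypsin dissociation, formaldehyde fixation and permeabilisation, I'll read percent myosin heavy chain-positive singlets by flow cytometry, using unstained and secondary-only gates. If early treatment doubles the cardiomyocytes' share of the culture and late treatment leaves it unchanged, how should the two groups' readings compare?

If I follow a cardiomyocyte through this experiment, its TPA exposure ends eight or twelve days before harvest, so acute effects on contraction or myofibril organisation should have faded. On day 20 it is loosened from its matrix, trypsinised, pipetted and spun. It rounds up and may stop beating, but its abundant myosin is internal, shielded from trypsin, and turns over far too slowly to disappear during these waits. Formaldehyde then locks it in place, so an intact cell still stains positive.

That cell might instead rupture or stay in a clump excluded by the singlet gate. This could lower the absolute percentages, but similar recovery across groups largely preserves the comparison. As a rough illustration, true shares of 10% and 20% would read as 5.3% and 11.1% if cardiomyocytes were recovered half as well as their neighbours. Erasing the difference would require early treatment to halve their relative recovery, and I see no good reason to expect that so long after exposure.

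I also wonder whether the percentage could rise because its neighbours became fewer. It could, but you have specified a doubling of share, which is exactly what this assay measures. Total cell counts would matter only for claiming that more cardiomyocytes were made.

I expect the early group to show about twice the percentage of myosin heavy chain-positive singlets seen in the late group, with the late group matching its vehicle control.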